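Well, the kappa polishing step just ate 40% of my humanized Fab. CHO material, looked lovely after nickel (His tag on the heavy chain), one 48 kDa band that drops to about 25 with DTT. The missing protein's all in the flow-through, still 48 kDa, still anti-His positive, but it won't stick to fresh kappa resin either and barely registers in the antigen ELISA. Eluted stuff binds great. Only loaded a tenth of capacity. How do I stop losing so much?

You're probably losing very little Fab. That flow-through looks like heavy chain (Fd) homodimer, which CHO cells secrete with some VH sequences. It carries the His tag and runs like Fab, but has no light chain to bind kappa resin or complete the antigen site. Keep the polishing step.

Confirm with an anti-kappa blot of flow-through beside eluate, or by nonreduced intact mass. If light chain is present after all, check the mass for clipping or modification.

To get more real Fab, compare 1:1, 1:2, 1:3 and 1:5 heavy to light plasmid in small cultures, judging by yield after both columns. Keep nickel first, since it removes the excess light chain. If the dimer persists, try a better light chain signal peptide or another humanized VH, or simply grow about 1.7 times as much.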